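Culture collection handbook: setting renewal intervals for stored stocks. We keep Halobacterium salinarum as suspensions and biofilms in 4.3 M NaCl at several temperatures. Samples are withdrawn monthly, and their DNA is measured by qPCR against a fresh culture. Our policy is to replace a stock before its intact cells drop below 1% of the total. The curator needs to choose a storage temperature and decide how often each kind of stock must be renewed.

Base the schedule on propidium monoazide (PMA) qPCR of spheroplasts. Plain qPCR counts dead cells, and PMA in brine makes even a dead stock look roughly 3% intact, so renewal would never be triggered. You need EDTA and a long target together to suppress dead-cell signal by over 10 cycles. Expect around 6 if you drop EDTA, or 3 with a 100 bp target.

1. Prepare fresh live controls and killed controls (70°C, 10 minutes) to define the assay's range.
2. Pellet each sample and resuspend gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Sucrose makes this salinity tolerable. Go no lower.
3. Add 5 µl of 0.5 M EDTA in that buffer, giving 5 mM, to loosen the S-layer. Use 20 mM for biofilms.
4. After 10 minutes, look for spheres, increasing EDTA if rods remain. Inspect live controls, since heat-killed cells are round already.
5. Make two 0.25 ml portions. One receives 50 µM PMA (100 µM for biofilms), and the other is its reference.
6. Keep both dark for 10 minutes, shaking occasionally, so the dye penetrates.
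7. Activate it by illuminating both for 40 minutes in a 24-well plate, 0.5 cm from 470 nm LEDs in a foil-lined box. Shake gently on ice to prevent heating, and tune exposure using controls.
8. Release DNA by vortexing 5 µl in 45 µl water for one minute. Use 1 µl per 10 µl reaction, targeting about 580 bp.
9. Take ΔCt as Ct with PMA minus Ct without. Live controls should be near zero and killed controls at least 10. With efficient amplification, the intact share is 2^−(ΔCt − live ΔCt).
10. Calibrate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells. Give modest losses as ranges, because halving shifts Ct by just one cycle.
11. Choose the temperature that stays above 1% longest, and renew well before that crossing.

The method rests on one strain, so revalidate others. Aged survivors may be damaged by spheroplasting, while dead cells with sealed membranes count as living. Check the schedule against colony counts and live/dead microscopy on aliquots taken before step 2.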